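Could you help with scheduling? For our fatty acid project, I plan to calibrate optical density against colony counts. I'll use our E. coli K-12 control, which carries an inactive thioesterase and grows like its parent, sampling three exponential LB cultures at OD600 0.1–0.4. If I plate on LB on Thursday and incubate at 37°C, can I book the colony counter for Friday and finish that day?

People often worry about optical density losing linearity, but your range is low enough. The other question is whether a single early reading will catch everything. It falls short when some subjects are capable but delayed, since these get scored as failures. Strains overproducing fatty acids can behave that way, adding colonies for about five days, probably because of injury. Their delays differ, and a slower strain can be much more viable, so they need recounting to a plateau.

That requires cells stressed by making the product. Your enzyme is inactive, and you're plating normally growing, exponential cells on rich agar, where they form colonies overnight.

Book Friday. Choose plates with 30–300 colonies, divide each count by the millilitres plated times the dilution fraction, and fit CFU/mL against optical density that afternoon.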